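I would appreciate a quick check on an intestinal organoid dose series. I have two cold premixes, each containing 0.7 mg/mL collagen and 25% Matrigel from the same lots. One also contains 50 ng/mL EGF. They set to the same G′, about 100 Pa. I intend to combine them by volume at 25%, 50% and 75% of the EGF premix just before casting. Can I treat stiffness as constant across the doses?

Yes, that is reasonable. Equally stiff gels can give softer blends when one is dilute collagen and the other is Matrigel, since mixing lowers the concentration of both networks and reduces fibril connectivity. Your premixes have the same matrix composition, so every ratio still contains 0.7 mg/mL collagen and 25% Matrigel. Only the EGF changes.

Keep both tubes on ice, combine them gently and set all the gels for the same time at 37 °C. Then analyse organoid growth against EGF dose in the ordinary way.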